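Reading quickly, I'd take a band found in gene-edited malaria parasites, and missing from their parent, for the newly tagged protein. Yet the editing enzyme Cas9 can linger with the same tag, and a smaller band, probably its fragment, can run where the target should.

Brain blots have a similar trap. The secreted and full-length forms of amyloid precursor protein share a domain and migrate almost together, so an antibody to that domain can overstate secretion. In both cases, something else has the target's handle and its size.

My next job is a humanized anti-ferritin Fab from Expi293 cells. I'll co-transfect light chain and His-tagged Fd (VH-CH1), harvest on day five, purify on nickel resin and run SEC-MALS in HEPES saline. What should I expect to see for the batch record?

Again I'd be relying on one handle and one size, and anything sharing both will be tallied as product. My handle is on Fd, and two Fd chains weigh about as much as Fab. I expect a peak near 50 kDa either way, possibly flattering my purity.

In CHO cells, certain humanized heavy chains evade retention by BiP and emerge as disulfide-linked homodimers alongside Fab, matching it in CH1 capture, SEC-MALS, gels and melting. In this host I can only suspect it. I'll request non-reduced intact LC-MS against the calculated Fd–light, Fd–Fd and light–light masses. Until then, the record will say "consistent with Fab, Fd homodimer or a mixture".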